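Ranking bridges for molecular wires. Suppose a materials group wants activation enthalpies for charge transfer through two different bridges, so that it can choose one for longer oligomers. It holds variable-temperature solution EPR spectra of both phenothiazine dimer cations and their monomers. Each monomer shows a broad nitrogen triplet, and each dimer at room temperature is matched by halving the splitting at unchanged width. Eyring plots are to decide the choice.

The enthalpies inherit any temperature-dependent error in the rates. The room-temperature match cannot establish fast exchange or justify nitrogen-only simulations, because averaging of hidden protons can offset exchange broadening.

First obtain proton couplings from frozen-solution ENDOR and exchange the largest isotropic ones together with nitrogen. At every temperature, refit each monomer's residual width using that model with negligible exchange. Hold these widths constant when fitting k, and only then plot ln(k/T) against 1/T, whose slope is −ΔH‡/R. Since supporting evidence is sparse, check whether omitting protons changes the ranking.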